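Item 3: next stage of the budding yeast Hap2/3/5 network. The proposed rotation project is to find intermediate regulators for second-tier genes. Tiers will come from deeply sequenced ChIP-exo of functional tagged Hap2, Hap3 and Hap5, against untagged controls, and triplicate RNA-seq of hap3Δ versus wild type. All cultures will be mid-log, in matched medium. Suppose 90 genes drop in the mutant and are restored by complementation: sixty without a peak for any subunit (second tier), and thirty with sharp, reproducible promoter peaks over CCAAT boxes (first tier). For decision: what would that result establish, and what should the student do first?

The thirty genes combine promoter binding, the expected motif, reduced expression in the mutant and restoration by complementation, making them strong candidates for direct activation. Untagged controls address spurious peaks, functional tags argue against a disabled complex, and complementation excludes an unrelated mutation. Matched medium and growth phase remove the concern that binding and expression were measured under different conditions.

The other sixty also depend on Hap3, but they are grouped only by the absence of a peak. Calling them a tier assumes that this absence means the same thing at every promoter. ChIP-exo recovery depends on residence time, crosslinking geometry and surrounding proteins, all of which vary between sites. Deep sequencing reduces sampling error but cannot recover contacts that were never captured. The three subunits bind as one complex and could be missed together, while thirty sharp peaks demonstrate sensitivity only at those thirty promoters. Some of the sixty could therefore be direct targets.

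Even the indirect responses need not share a cause. Some may pass through a transcription factor controlled by Hap2/3/5, while others may reflect generations of growth with impaired respiration. Complementation would reverse both. The result thus establishes ninety dependent genes, thirty with evidence of direct regulation, without establishing a second regulatory tier. A search for intermediates risks spending the rotation on genes that have none.

Scanning for CCAAT would not settle the matter, since so short a motif occurs frequently by chance. Timing is more informative and does not depend on crosslinking. Direct targets should lose transcription soon after the complex disappears, whereas a relay must wait for an intermediate's RNA and protein levels to change.

The student should first deplete Hap3 rapidly with a degron and follow nascent transcription, using the thirty bound genes as the timing reference and identically treated cells lacking the degron as the control. Genes that fall alongside that reference should be treated as probable direct targets. Only those with a clear lag should enter the search for intermediates, with very late or absent responses set aside as possible metabolic adaptation.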